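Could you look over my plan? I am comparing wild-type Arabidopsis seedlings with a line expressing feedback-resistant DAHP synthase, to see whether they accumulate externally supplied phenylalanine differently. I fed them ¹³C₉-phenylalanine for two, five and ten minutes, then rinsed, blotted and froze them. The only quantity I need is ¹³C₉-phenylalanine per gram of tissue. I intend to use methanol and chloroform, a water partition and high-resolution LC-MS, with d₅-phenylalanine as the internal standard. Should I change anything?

Your plan is suitable. The concern with a line like yours arises when you measure its own phenylalanine. It can store abundant arogenate, which converts to phenylalanine in unbuffered extracts and inside the spectrometer, so that measurement needs alkaline extraction and chromatographic separation of the two.

You are counting only molecules with nine ¹³C atoms. The seedlings make their arogenate from unlabelled carbon, and they do not run the pathway backwards from the phenylalanine you supplied. Whatever arogenate converts will appear about nine mass units below your analyte and cannot add to it. Go ahead with water, as follows.

1. Grind the seedlings while frozen and weigh out 30–40 mg.
2. Add 400 µL of 2:1 methanol:chloroform containing a known amount of your d₅ standard, and keep the mixture on ice for one hour.
3. Pellet the debris for 5 minutes at 20,000 × g and 4 °C.
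4. Combine 175 µL of the liquid with 75 µL of chloroform and 135 µL of cold water. Vortex for 5 minutes and repeat the centrifugation.
5. Freeze-dry up to 250 µL of the aqueous layer, dissolve it in 100 µL of 80% methanol, and run your normal LC-MS method.
6. Convert the ¹³C₉/d₅ peak area ratio to an amount using a calibration series with the same quantity of internal standard, then divide by tissue weight.

Include unfed seedlings of each genotype to confirm that the tracer channel is empty. It is also worth dipping some seedlings in cold feeding solution and rinsing them immediately, so that you can subtract tracer that simply clings to the surface.

Plot tracer per gram against time and compare the slopes over the linear portion. Describe the result as net accumulation of free tracer, since some will already have entered protein and other products.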